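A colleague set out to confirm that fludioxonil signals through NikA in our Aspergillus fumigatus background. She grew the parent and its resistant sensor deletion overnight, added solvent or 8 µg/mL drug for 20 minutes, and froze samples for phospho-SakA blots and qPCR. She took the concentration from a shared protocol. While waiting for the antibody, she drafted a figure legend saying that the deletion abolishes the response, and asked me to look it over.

The legend predicts more than resistance can justify. About 0.1 µg/mL typically inhibits wild-type radial growth by 90%, which puts her treatment near 80 times this IC90. Around a hundredfold excess, fludioxonil can partly activate the pathway without NikA. She should be prepared for increased phosphorylation and weaker but real transcript induction in the deletion. That outcome would leave open whether NikA is essential at lower doses.

I recommend confirming the IC90 in her parent and repeating the treatment with solvent and 1, 10 and 100 times that concentration. The lowest doses giving a clear parental response should decide the claim, and the deletion will probably be flat at the lower two. Both readouts need comparison with the strain's own solvent sample and with untreated parent, because the deletion can raise resting phosphorylation. An osmotic shock would show whether an unresponsive mutant retains a functional pathway.

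The final legend should name the doses over which NikA is required. Where the bypass begins is poorly established and may shift with culture age, medium and exposure, so she should hold those constant across the series.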